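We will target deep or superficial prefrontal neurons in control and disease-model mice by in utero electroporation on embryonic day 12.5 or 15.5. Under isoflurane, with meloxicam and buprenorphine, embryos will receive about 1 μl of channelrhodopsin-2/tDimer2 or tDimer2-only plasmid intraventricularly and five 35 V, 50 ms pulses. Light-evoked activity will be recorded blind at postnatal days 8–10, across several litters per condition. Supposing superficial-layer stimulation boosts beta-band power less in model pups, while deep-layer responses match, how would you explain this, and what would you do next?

The obvious explanation is that superficial circuits in the model generate beta poorly, but I want to see whether the preparation could produce that pattern. Isoflurane, buprenorphine, meloxicam, the injected volume and the pulses can all affect a developing brain, and meloxicam could dampen inflammation if the model depends on it. Superficial and deep cohorts also receive these on different days. To explain the result, though, this brief exposure would have to affect model embryos selectively at E15.5 and persist for roughly two weeks. With controls treated identically, I find that much less likely than a real deficit.

Next I consider the plasmid. Fewer transfected cells, weaker expression or altered migration could reduce the drive delivered to superficial layers. A substantial mismatch would matter, and matching deep responses cannot exclude it because those come from separate electroporations. Still, the construct and settings are shared, and tDimer2 lets me check cell number and position directly.

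Light can also heat tissue and generate electrode artefacts, while tDimer2 absorbs some blue light without passing current. These effects should be similar between groups, and the tDimer2-only pups measure them, so I would not expect a difference confined to one layer and to opsin-expressing animals.

I would therefore read this as impaired ability of layer 2/3 pyramidal neurons and their local partners to organise beta rhythms, with deep-layer responses spared under this stimulation. Next I would confirm comparable labelling and baseline power, then compare light-evoked spiking and its timing. Normal firing with weak beta would point toward synaptic coupling or inhibitory feedback, whereas reduced firing despite matched photocurrents would point toward excitability. I would follow that with slice recordings and dendrite and spine measurements in the labelled cells, check spontaneous beta in unelectroporated pups, and test whether correcting the cellular defect restores the rhythm.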